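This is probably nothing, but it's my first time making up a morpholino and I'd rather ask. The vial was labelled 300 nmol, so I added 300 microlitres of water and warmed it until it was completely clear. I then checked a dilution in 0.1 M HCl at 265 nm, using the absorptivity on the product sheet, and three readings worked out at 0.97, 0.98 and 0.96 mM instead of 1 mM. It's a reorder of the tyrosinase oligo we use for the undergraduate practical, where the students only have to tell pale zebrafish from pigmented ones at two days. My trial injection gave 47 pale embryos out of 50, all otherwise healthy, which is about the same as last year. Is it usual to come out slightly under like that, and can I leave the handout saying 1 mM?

Yes, that's entirely usual, and you can leave the handout saying 1 mM. Your readings average 0.97 mM, and a 3% difference is within ordinary pipetting and spectrophotometer error. Injection volumes vary by more than that from embryo to embryo. You measured it the right way, and 47 healthy, pale embryos out of 50 shows that it works as it did last year, so keep the same dose.

Write the measured concentration, lot number and date in your records, and store the stock tightly sealed at room temperature so that it doesn't evaporate. If it ever looks cloudy or seems weaker after storage, heat it at 65°C for ten minutes and vortex, since morpholinos can come out of solution, particularly in the cold. You're ready for the practical.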